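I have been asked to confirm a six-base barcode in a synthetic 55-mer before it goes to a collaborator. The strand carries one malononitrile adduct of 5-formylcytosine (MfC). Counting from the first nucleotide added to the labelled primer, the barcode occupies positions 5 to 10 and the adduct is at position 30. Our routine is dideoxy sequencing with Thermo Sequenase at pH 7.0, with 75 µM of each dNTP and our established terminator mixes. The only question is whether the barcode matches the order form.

First I should decide whether the adduct changes anything. At this pH, Thermo Sequenase puts both A and G opposite MfC, and it pauses when it has put in A. Some strands then end around the adduct without having taken up a terminator, and their bands can pass for sequence. If I needed to read at or across that site, I would cut dATP and raise dGTP.

But the polymerase finishes the barcode at position 10, twenty nucleotides before it meets the adduct. Every fragment I need has already been terminated by then. Strands that stall near position 30 will be much longer and will run well above my reading window. Changing the mix would buy me nothing, so the job goes as follows.

1. I will anneal the labelled primer to the template, allowing 3 pmol primer and 4 pmol template per tube.
2. I will set up four tubes in our pH 7.0 buffer with 75 µM of each dNTP, giving each tube one ddNTP at our established concentration.
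3. I will make one more tube without a terminator, as an ordinary check for shortened products that could confuse the ladder.
4. I will add 2 U of enzyme per tube, for a final volume of 10 µL, and incubate at 60 °C for two hours.
5. I will stop the reactions in formamide loading buffer, heat them, and run them on a denaturing polyacrylamide gel beside unextended primer.
6. I will read positions 5 to 10 from the bottom upwards. That gives the new strand, so I will take its reverse complement before comparing it with the order form.

A band shared by all the lanes near position 30 would have no bearing on those six calls and would not justify a repeat. I am going ahead with our routine mix.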